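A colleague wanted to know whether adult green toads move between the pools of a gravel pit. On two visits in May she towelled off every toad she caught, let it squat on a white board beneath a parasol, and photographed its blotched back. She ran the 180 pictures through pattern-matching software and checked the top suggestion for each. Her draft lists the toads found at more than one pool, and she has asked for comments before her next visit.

The list may be missing toads that moved. A parasol blocks direct sun, but warts and muscles still cast small shadows, which obscure pigment and give the software false features. Squatting also folds leg blotches out of sight.

My main recommendation is to take the pictures through water, in one fixed pose. After a separate rinse, a helper should hold each toad by the ankles and dip it briefly, back upwards, in a plain basin with just enough clean, amphibian-safe water to cover it. This suppresses the shadows and shine. The helper then eases the legs backwards, leaving them slightly bent and untwisted with their markings uncovered, so that the same pattern shows each time. She should keep the parasol, leave the flash off and shoot straight down once the surface settles.

The support for this comes from agile frogs photographed indoors, so it needs checking in toads. She should query independently verified recaptures against a full-sized catalogue, calculate the fractions ranked worse than 1, 10 and 20, and choose how many suggestions to inspect accordingly.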